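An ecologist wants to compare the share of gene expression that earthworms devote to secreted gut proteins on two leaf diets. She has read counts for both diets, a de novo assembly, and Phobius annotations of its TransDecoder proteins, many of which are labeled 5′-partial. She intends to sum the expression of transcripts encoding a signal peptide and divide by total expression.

The 5′-partial labels mean that translation was predicted from the transcript's edge. If the true start lies further in, untranslated sequence becomes extra residues. These displace any signal peptide, so Phobius may report a transmembrane helix, and that transcript's expression drops out of her numerator. Removing the extension should reverse the error. Therefore, wherever an early helix appears without a signal peptide, even in complete ORFs, she should trim to the closest methionine preceding it and repeat Phobius before summing. Proteins gaining a signal peptide count provisionally, pending comparison with homologs' starts.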